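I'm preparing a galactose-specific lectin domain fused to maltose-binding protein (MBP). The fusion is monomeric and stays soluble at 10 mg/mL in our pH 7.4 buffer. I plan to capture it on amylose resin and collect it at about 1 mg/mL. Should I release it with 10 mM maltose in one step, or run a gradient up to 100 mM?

A sharp elution can raise fears of precipitation, but you will be well within your protein's solubility.

More interesting is that you are asking a small free ligand to displace a protein from immobilised chains. That can fail when the fixed ligand binds more tightly, probably especially when clustered proteins hold on at several points. On glycan arrays, 10 mM maltose can leave antibody-clustered MBP on maltodextrin spots, imitating lectin binding. Those assays call for the tighter-binding maltotriose, at 10 mM during binding and 1 mM in washes.

You, however, have single, unclustered molecules on amylose resin, exactly the conditions in which maltose elution is long established. Take the single step. Wash the column, apply buffer containing 10 mM maltose, collect small fractions and pool the protein peak.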